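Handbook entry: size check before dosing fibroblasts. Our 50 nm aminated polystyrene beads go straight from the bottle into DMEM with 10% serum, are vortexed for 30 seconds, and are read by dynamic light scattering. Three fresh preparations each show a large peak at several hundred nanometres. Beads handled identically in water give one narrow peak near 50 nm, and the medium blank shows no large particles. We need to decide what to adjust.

These beads were only vortexed. Sonication in serum-containing medium can itself aggregate aminated polystyrene, so a sonicated sample needs an unsonicated comparison before the medium is blamed. Here that cause is absent, and ordinary troubleshooting applies.

1. Attribute the clumping to conditions in the medium, because the same stock and handling give single beads in water.
2. Vary serum content, base medium and bead concentration separately, since each can affect stability.
3. Remeasure each preparation, accepting one main peak near bead size and a polydispersity index around 0.2 or lower, which suggest mostly single beads.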